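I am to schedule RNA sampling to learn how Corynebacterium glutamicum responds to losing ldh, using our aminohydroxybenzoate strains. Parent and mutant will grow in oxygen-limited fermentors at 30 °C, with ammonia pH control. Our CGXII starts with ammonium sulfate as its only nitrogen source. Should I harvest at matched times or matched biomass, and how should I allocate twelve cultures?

Before choosing times, I notice that the recipe is abbreviated and that the genotype will influence feeding. Whenever a treatment also disturbs nutrition, the effects of going short get credited to the treatment. Mouse pups separated from their mothers and weaned early look stressed on recovery gel but nearly normal on chow, possibly because the gel undernourishes them.

My deletion is the separation, and my medium could be the gel. The mutant will make less acid, draw less ammonia and probably reach half the parent's biomass. Either harvest rule could then give me expression changes that depend on the medium, which I would mislabel as unavoidable redox stress.

Urea, missing from our recipe, restores Δldh growth to about the parent's level. Nobody has established whether nitrogen or CO2 explains that. I'll therefore assign triplicates of each strain with and without 5 g/L filter-sterilised urea, logging ammonia delivery and residual ammonium. If growth curves align with urea, one early harvest will match both time and biomass there. I'll also record titre and product per biomass, so that we don't drop a potential fed-batch winner for growing slowly.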